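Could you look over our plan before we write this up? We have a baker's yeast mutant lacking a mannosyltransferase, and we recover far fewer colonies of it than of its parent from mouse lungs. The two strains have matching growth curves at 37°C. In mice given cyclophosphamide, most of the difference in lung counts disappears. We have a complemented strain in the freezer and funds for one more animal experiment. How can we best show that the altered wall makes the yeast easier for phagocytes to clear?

First, find out whether your mutant grows at 38°C. Healthy mice run near 36.5°C by day and 37.8°C at night, so a strain that passes at 37°C may struggle every night. Cyclophosphamide can cool mice by about 1°C, which could rescue it without involving phagocytes.

Grow parent, mutant and complemented strains at 36, 37, 38 and 39°C, plus your routine culture temperature. Use both liquid curves and dilution spots on agar, since severity can differ. Check medium-filled central and outer wells with a calibrated probe, aiming for ±0.2°C.

At each temperature, divide the mutant's growth rate by the parent's, using at least three independent runs. The parent may slow too, so look for a falling ratio. Locate any drop in half-degree steps and confirm that complementation repairs it.

Next, record core temperatures in drug and vehicle mice during both light and dark phases, before dosing and throughout the experiment. If the ratio is worse at vehicle temperatures than at treated temperatures, suspect confounding.

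For each treatment, calculate the deficit as mean log10 parent burden minus mean log10 mutant burden. Cooling and immunosuppression can both shrink it, so even a significant strain-by-treatment interaction cannot choose between them.

Spend your remaining experiment on that distinction by including drug-treated mice warmed to match control core temperatures. If warming abolishes rescue, that supports a thermal cause. If rescue survives, it supports immunity or another drug effect. Alternatively, deplete phagocytes selectively, verifying that the cells are gone and temperature is unchanged.

Evidence for rescue by cooling is thin and indirect, and immunity could contribute alongside it, so let your own measurements decide. If relative growth and viability hold steady across the temperatures you record, cooling is unlikely to be the explanation.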